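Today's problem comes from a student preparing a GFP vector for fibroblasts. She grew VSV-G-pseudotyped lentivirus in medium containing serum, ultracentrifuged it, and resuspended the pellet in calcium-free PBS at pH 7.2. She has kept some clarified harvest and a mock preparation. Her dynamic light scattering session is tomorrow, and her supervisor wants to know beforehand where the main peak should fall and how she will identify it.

A scattering trace reports whatever diffuses as one unit, and here that unit is often a cluster. These virions stick together despite their negative charge, and purification removes the serum proteins that disperse them. So although one virion measures 100-150 nm, she should predict a main peak near 400-500 nm, with some free particles.

Composition decides the answer. With abundant serum per virion, expect dispersed particles near 60-100 nm, overlapping serum aggregates near 60 nm, and free protein near 10 nm. With serum, calcium and pH above about 7.4, expect one peak near 200 nm and no free-protein peak. That takes hours at 2 mM calcium but happens quickly near 6 mM.

How does she check? First, she measures vector, diluent and identically processed mock at fixed attenuation and position, comparing correlation curves as well as histograms. She filters only the buffer.

Second, she calculates R, the aggregate peak's intensity divided by the free-virus peak's intensity. Large particles dominate scattering, so R does not count particles.

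Third, and most important, she titrates serum up to 10% at several vector dilutions, counting carried-over serum and staying below pH 7.4. R should fall steeply as serum per virion rises.

Fourth, because serum's own scattering also lowers R, she passes spare aliquots through a 0.2 µm filter. Dispersed vector keeps its signal. Clustered vector loses its large peak and perhaps half its p24 capsid protein.

Fifth, she checks that anti-VSV-G antibody and magnetic beads remove the large peak.

Finally, if a 200 nm peak appears, she tests whether EDTA prevents it, including virus-free medium, which also aggregates with calcium.

Remember that clustered vector may still transduce, and that batch comparisons need matched serum, pH, calcium and standing time. These sizes rest on limited evidence. Chromatographically purified, stabilized or high-mannose vectors may behave differently, which is why she tests her prediction.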